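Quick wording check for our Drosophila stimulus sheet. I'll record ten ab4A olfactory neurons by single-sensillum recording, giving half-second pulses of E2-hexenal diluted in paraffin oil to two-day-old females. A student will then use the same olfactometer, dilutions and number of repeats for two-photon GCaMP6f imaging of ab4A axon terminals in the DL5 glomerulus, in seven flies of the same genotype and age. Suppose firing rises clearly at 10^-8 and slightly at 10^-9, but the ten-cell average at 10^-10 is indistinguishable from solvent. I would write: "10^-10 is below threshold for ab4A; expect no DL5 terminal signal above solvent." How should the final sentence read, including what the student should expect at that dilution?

A threshold from single-sensillum recording tells us where a few extra spikes become distinguishable from spontaneous firing and the solvent response, given the cells and trials sampled. It transfers to another method only if the stimulus, the biology and the ability to detect small changes all match. Here the olfactometer, dilutions, repeats, genotype and age are shared, so delivery and the animals give little cause for concern.

The sampling is different. Your average contains ten neurons, whereas DL5 gathers the terminals of a few dozen ab4A neurons, with input from both antennae. Seven flies therefore represent perhaps two or three hundred cells. If their spontaneous firing is largely independent, that pooling could reduce spiking noise about fivefold relative to your average. An increase too small to see in ten cells could then become visible in the glomerulus.

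Is there likely to be an increase to find? A clear response at 10^-8 and a slight one at 10^-9 suggest the tail of a smooth curve. Since these neurons already fire spontaneously, weak receptor activation can nudge their rate without crossing any sharp threshold. The response at 10^-10 might be several to ten times smaller than at 10^-9, which is comparable to the gain from pooling.

Imaging has its own losses. GCaMP6f reports small rate changes imperfectly, and photon noise, movement and shared solvent responses do not average away across axons. Presynaptic inhibition can also reduce terminal calcium, although such weak stimulation should recruit little. These limits make detection uncertain, but they do not justify promising a blank.

Write: "At 10^-10, ab4A firing was not distinguishable from solvent in ten cells; DL5 imaging pools many more neurons and may show a small signal above solvent, weaker than at 10^-9, so treat this dilution as a test stimulus, not a negative control." I am confident the original wording overclaims, though whether the student will resolve that small signal is uncertain.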